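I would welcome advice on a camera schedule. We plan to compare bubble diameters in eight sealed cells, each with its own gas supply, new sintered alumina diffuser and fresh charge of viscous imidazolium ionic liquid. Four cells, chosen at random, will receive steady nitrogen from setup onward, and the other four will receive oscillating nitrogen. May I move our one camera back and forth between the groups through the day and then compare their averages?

Yes, that schedule is sound. Alternating causes trouble when the same diffuser and liquid pass from oscillatory to steady flow. The steady bubbles can then be smaller than they originally were, and the measured difference can fall by half or more. In your design only the camera moves. The steady cells have separate gas supplies and never receive oscillation, so they remain valid controls all day.

Bring all eight cells to the same temperature and liquid depth, and match their gas flows at the outlets. Wait until bubble size is stable in each. Then alternate between groups, imaging at the same height above every diffuser and checking the scale whenever you reposition the camera. This spreads any change over the day across both modes.

Calculate one mean diameter per cell, since the cells are your independent replicates. Average the four values in each group, subtract the oscillatory average from the steady average, and divide by the steady average. Go ahead with your schedule, and report that reduction along with the variation between cells.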